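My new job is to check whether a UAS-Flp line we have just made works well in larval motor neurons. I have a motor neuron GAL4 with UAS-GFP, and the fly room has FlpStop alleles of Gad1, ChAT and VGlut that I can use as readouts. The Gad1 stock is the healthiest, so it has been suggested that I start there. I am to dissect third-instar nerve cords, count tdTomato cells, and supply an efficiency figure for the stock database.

The choice of host gene could matter more than the quality of our Flp. A reporter inside a gene that the cell keeps silent can stay completely dark, even though it has its own UAS. Using Gad1 alone, I might condemn a perfectly good Flp line.

1. I will establish what these cells express. Larval body-wall motor neurons are glutamatergic, so VGlut should be on, with Gad1 and ChAT off. I will check transcript data for the cells this driver covers.

2. I will write a prediction for each pairing. VGlut is my main readout, and a working pairing might label roughly 70–95% of cells. I expect few or none with the other two. ChAT's usefulness in cholinergic neurons tells me little about it here.

3. I will count against the independent GFP. For each nerve cord, the labelled fraction is double-positive motor neurons divided by GFP-positive motor neurons. This is a lower bound on inversion.

4. I will obtain nSyb-GAL4 and an established UAS-Flp at the start, and cross them to Gad1, ChAT and any other allele that turns out dark. Each should give its own reproducible pattern, without lighting every neuron.

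5. Alongside this, I will test my driver and our new Flp with an allele known to label motor neurons. VGlut can fill that role once I have confirmed it with the established Flp.

6. If both controls label and Gad1 stays dark in motor neurons, I will record zero for that pairing without blaming either stock. Darkness with nSyb-GAL4 points to the allele stock or cross. Failure of the known allele points to the driver, Flp or staining.

7. If we need to know whether dark cells flipped, I will sort them for orientation-specific PCR.

My predictions extrapolate from very few loci in one adult cell type, and silencing is unproven. The database entry will therefore name the allele and cell type beside the figure.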